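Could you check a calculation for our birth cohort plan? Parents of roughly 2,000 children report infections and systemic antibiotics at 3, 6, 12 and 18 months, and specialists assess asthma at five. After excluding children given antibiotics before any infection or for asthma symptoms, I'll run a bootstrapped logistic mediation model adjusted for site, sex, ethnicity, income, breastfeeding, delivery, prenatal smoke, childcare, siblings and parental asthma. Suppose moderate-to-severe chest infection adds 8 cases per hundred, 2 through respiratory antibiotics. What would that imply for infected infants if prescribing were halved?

My first pass is that halving prescribing removes half of the 2 mediated cases, taking the excess from 8 to 7 per hundred. I need to check what that halving assumes.

The mediated effect covers only the extra prescribing caused by chest infection, and comparison children may still get antibiotics for milder respiratory illness. If, roughly, 70% of infected and 20% of comparison infants are treated, that 50-point gap produces 2 cases, so treatment adds 4 per hundred treated. Cutting 70% to 35% then prevents 1.4 cases. With no background prescribing it prevents 1, and reaching 2 would require comparison infants to be treated half as often as infected ones.

Saturation pulls the other way, because halving courses needn't halve the number of children exposed. With randomly distributed courses averaging 1.2 per child, about 70% are exposed, and at 0.6 about 45% still are. If the first course does most of the harm, my 1.4 falls back to about 1. These two corrections are similar in size and modest.

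I'm less comfortable about severity. Sicker or already wheezy infants are more likely both to be treated and to develop asthma, and your exclusions and covariates only partly address that. Against an illustrative asthma risk of 15%, a 4-point difference is a risk ratio of only about 1.3, which severity could plausibly produce. That doesn't alter the arithmetic if your 2 cases are truly causal, but a fitted estimate would need checking against finer severity measures.

On your supposition, I'd report roughly 1 fewer asthma case per hundred infected infants, leaving about 7 of the 8 excess cases. The benefit could be nearer 1.5 if the proportion ever treated is halved. I'd get the final figure by simulating reduced prescribing among infected children within your bootstrap, assuming that withholding antibiotics doesn't worsen their infections.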